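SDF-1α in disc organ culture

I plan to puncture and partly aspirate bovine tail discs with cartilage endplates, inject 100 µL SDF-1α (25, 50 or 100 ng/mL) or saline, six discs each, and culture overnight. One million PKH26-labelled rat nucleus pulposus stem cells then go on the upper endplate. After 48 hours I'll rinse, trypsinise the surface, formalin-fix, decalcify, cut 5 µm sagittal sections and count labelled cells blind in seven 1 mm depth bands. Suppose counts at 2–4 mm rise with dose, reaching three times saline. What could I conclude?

If this result misled me despite a sound saline control, something other than migration would have had to put fluorescence at depth. My first thought is that cells surviving the rinse and trypsin could be dragged inward by the blade. But those cells are fixed and embedded before cutting, and every group is cut alike. Dragging should add a similar background throughout. To create this trend, SDF-1α would have to roughly triple the trypsin-resistant surface population, and displaced cells would have to dominate the counts millimetres away. That seems unlikely, and cutting parallel to the endplate would guard against it.

Next I wonder whether each red spot is a donor cell, since PKH26 can travel in debris or transfer to host cells. Every disc receives the same labelled suspension, though, so passive dye spread has no obvious reason to follow dose. It could inflate absolute counts much more easily than it could produce a graded threefold rise. A rat-specific marker on a few sections would confirm identity.

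Finally, reaching 2–4 mm in 48 hours requires roughly 40–80 µm per hour, which is fast for cells crossing dense cartilage. Channels, clefts and the aspiration damage may provide easier routes, so I would look at where the cells lie. However, saline discs have the same injury and injected volume, so this limits what I can say about the route without explaining the dose response.

I would conclude that injected SDF-1α dose-dependently increases recruitment of the labelled cells from the endplate surface into these injured discs, reaching about three times saline at 2–4 mm. That is consistent with chemotaxis, although the counts alone don't separate directional attraction from greater motility or survival, and they don't demonstrate passage through intact matrix or disc repair.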